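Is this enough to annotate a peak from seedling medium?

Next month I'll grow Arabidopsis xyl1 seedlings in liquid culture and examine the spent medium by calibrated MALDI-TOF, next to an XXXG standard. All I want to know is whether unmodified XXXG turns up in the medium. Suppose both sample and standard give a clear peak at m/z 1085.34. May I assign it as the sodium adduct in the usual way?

Best answer: Yes. The calculated value for that adduct is 1085.338, your standard would agree, and medium from xyl1 seedlings can contain unmodified XXXG.

The assignment that causes trouble with this mutant lies 16 Da higher. Extracts of its germinating seeds contain an oxidized XXXG, which picks up sodium to give 1101.333. Ordinary XXXG picks up potassium to give 1101.312, and a routine TOF can't split the pair. Anyone resting a claim on 1101 therefore needs more evidence, such as a sodium respot or negative-mode LC-MS/MS to look for 1077 and its 136 Da loss.

Your claim would rest on 1085.34. Subtract 22.99 for sodium and you have 1062.35, the mass of XXXG itself, with nothing left over for another oxygen. Even if some oxidized sugar were in the same flask, its sodium adduct would fall elsewhere in the spectrum and would not alter your answer.

You don't need an LC run for this. Label the peak [XXXG+Na]⁺ and report unmodified XXXG as detected in the medium.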